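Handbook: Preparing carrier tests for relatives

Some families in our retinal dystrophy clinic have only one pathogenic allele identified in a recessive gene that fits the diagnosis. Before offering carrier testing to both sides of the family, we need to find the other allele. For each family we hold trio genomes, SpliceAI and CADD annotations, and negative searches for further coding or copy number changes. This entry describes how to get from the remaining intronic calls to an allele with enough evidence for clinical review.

Run a search by position alongside the general predictors. A variant that disables a branchpoint, where the intron forms its lariat, can score modestly or even zero in SpliceAI. Relaxing the cutoff can therefore still leave a family without a test.

1. Filter on quality, frequency and inheritance. Require no prediction score, because an allele discarded here never reaches review.

2. Annotate with BPHunter, or intersect with branchpoints mapped 3–100 nucleotides upstream of acceptors. Combine experimental and predicted maps, since experimental maps alone may lose about half the relevant variants. Without a map, look for the consensus 15–40 nucleotides upstream, although this fallback is unvalidated.

3. Keep substitutions and deletions touching the branchpoint or the two bases upstream, in the transcript's direction. Inspect each deletion's full span, as it may start elsewhere. In BPHunter, require at least 3 out of 10 to reduce harmless hits.

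4. Put whole-motif deletions and changes at the branchpoint or its −2 position first. Favor an intron's sole branchpoint, which has no known backup, then the two nearest the acceptor in introns with at most three. Prefer full or relaxed consensus matches, multiple sources and little population variation. Mildly demote pyrimidine swaps at −2. Count conservation only as a bonus, because working sites may lack it.

5. Separately flag new acceptor dinucleotides between the branchpoint and natural acceptor. Even weak ones can disturb splicing, and the overlap search misses them.

6. Reserve assays for both classes according to segregation and phenotype fit. Never re-sort by SpliceAI, which would bury them again.

7. Assay for exon skipping and for partial or complete intron retention, since either can result. Expect many negatives. Missplicing alone does not justify carrier testing, so submit positives for full classification.

Sensitivity is uncertain, so confirm that the pipeline recovers published variants of both classes. It handles insertions poorly and omits distal and newly created branchpoints. Keep general predictors for pseudoexons and other defects.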